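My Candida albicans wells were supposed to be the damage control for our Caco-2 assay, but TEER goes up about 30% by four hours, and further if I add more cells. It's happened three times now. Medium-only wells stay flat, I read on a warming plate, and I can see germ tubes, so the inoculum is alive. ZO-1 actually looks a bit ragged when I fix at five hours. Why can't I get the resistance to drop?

You're most likely reading while the yeast is masking the damage. Live yeast, even harmless species, can raise Caco-2 TEER for roughly the first six hours, possibly by accumulating on the surface. A reproducible, dose-dependent rise with flat controls fits that pattern. It shows neither tightening nor an intact barrier, and your ragged ZO-1 may mean the junctions are already opening.

For this early window, use tracer flux. Add 1 mg/mL Lucifer Yellow apically with your higher dose, and read basal fluorescence (425 nm excitation, 540 nm emission) at the start and hourly for at least seven hours, since dye accumulates slowly. A larger gain than in medium-only wells, without extra cell death, points to open junctions whatever TEER says.

TEER should fall later, once hyphae have invaded and damaged enough cells. To catch that, add about 10⁵ washed yeast per cm², plus a tenfold higher dose, and read at 0, 8, 12, 24 and, if needed, 48 hours. I'd expect a clear fall by about 24 hours. Infecting a second set in the evening covers the awkward time points. Include Candida on a cell-free insert to see whether the fungus adds resistance itself, though you can't use that as a correction. Confirm damage at 24 hours with LDH release or 4 kDa FITC-dextran flux. Keep your five-hour ZO-1 stain and add a later one, and check the medium's pH, since overgrowth can damage cells nonspecifically.

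If nothing falls by 48 hours, check that the germ tubes become long hyphae and that the medium contains no antifungal, then try SC5314, as isolates vary widely in the damage they cause.

If your assay has to finish by five hours, use about 5 mM EGTA on both sides as the control for junction opening, or 0.1% Triton X-100 for cell lysis.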